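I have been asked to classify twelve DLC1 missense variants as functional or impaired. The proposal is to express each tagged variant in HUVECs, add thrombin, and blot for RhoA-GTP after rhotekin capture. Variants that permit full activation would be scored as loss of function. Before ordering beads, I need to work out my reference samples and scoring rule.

Even wild-type DLC1 leaves thrombin-induced RhoA activation looking efficient in whole-culture HUVEC lysates, although it blocks Rho activation at the basal membrane. Under the proposed rule, I could call a perfectly good protein dead.

I need total internal reflection fluorescence (TIRF) movies of expressing cells, with the Rho reporter dT-2xrGBD kept dim. My references will be empty vector, wild type and GAP-dead R677E, at DLC1 levels matched to the variants. I will collect 3 minutes before thrombin and 12 after, with frames 10 seconds apart. My score is the tracked footprint's intensity at 2 minutes over its own baseline. Empty vector should give around 1.5 and wild type around 1. Vehicle and an inert membrane marker will expose movement artefacts.

The cytoplasmic GAP domain alone causes the block, so passing my test says nothing about adhesion targeting. Beads would be worth using only if they detected wild-type inhibition in enriched cultures.

I will classify by TIRF, listing variants that resemble R677E as impaired for Rho inhibition.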